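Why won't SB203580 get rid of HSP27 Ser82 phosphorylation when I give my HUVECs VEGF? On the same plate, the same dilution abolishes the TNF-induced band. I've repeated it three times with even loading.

VEGF is probably reaching Ser82 through protein kinase D, which bypasses p38. In HUVECs, VEGFR2 activates PLCγ and PKC, and then PKD, which phosphorylates that site directly. TNF relies on p38 and MK2, so your TNF result shows that the drug is working.

To confirm it, pretreat for 30 to 60 minutes with DMSO, SB203580, a PKD inhibitor (CRT0066101 at 1 to 5 µM), or both drugs. Then give your usual VEGF, typically 25 ng/ml for 10 to 20 minutes.

- If the PKD inhibitor alone removes the band, PKD is the main route.
- If only the combination works, both pathways contribute and you'll need to block both.
- If the band survives both, check that PKD autophosphorylation at Ser916 (Ser910 in human) fell, and try blocking PKC upstream with GF109203X at about 3 µM.

Include TNF with the PKD inhibitor as a specificity control, since that band should survive. If the inhibitors are ambiguous, or you want to publish this, knock down PKD1 and PKD2 together, as HUVECs express both.

Meanwhile, you can probe your existing lysates for phospho-PKD and phospho-MK2 Thr334. I'd expect the PKD signal to survive SB203580 and any MK2 signal to disappear, which also makes MK2 the better p38 readout for your VEGF experiments.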